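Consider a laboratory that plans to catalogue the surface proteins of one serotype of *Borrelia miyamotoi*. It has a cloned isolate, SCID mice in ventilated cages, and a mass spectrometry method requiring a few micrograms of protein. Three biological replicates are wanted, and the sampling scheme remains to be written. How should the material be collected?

The catalogue will attribute to one cell type everything found in a population. That is risky whenever cells can change identity unaided, since sheltering them from selection doesn't prevent new types from appearing. Here, switched descendants would contribute their own variable proteins, and one serotype would seem to express several.

How quickly this matters must be measured. In the related *B. hermsii*, modest evidence indicates that most cultures from SCID mice are detectably mixed by day 10, an extent that remains unexplained. Similar behaviour should be suspected here.

The laboratory should retain inoculum DNA and type serial samples at the expression locus, looking for additional restriction bands and overlapping sequence peaks. Day 3 is a reasonable first point, though supported only by *B. hermsii* in immunocompetent mice. It should then collect on the earliest day that supplies enough protein, minimize outgrowth, and type each replicate before analysis.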